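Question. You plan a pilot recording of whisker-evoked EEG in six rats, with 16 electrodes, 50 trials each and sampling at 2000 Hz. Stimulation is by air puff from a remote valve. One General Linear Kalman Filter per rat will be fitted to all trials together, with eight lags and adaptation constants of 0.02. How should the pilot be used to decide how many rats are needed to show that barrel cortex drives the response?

Model answer. Electrical stimulus artefact is the usual concern, but a remote valve keeps its source away from the electrodes.

More important is that the pilot's effect size will come from an estimator that revises many coefficients very quickly. Such an estimator follows chance fluctuations and reports them as structure.

Here each electrode is predicted by 128 coefficients, and fitting the trials together speeds their adaptation. Spurious outflow from other electrodes is likely to erode barrel cortex's lead. A power calculation would then demand too many rats, or suggest that there is nothing to find.

At this rate and with these constants, joint fitting can miss the true driver while fitting the EEG excellently, so change the analysis before sizing the study. Filter each trial separately, starting with the same order and constants, and average squared partial directed coherence across trials, allowing for later peaks. In each rat, subtract the strongest competitor's summed outflow from barrel cortex's at its peak. Check that this margin survives neighbouring orders and constants, and then base the number of rats on its mean and spread from the single-trial fits.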